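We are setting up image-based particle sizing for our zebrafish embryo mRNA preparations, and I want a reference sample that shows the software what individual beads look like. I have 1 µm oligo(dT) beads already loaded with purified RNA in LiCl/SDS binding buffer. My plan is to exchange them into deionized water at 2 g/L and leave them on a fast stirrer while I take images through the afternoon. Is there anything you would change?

Washing away salt is the standard way to separate charged particles, but here it could fill your reference images with clusters. RNA-bearing beads can reach 3–6 µm after a few minutes in water, even on a fast stirrer. Keep yours in the high-salt SDS buffer, where they should hold at about 1.1 µm. Sonicate with a probe, check their size straight away and at five-minute intervals, and inspect the images yourself. This behavior is known for only one bead type, so label your sample as single beads only after that inspection.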